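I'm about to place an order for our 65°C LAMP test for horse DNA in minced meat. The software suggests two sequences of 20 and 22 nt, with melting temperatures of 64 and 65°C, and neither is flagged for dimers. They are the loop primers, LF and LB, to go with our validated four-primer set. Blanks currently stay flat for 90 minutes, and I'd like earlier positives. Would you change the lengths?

Order both as designed. Going well below the usual length and Tm can help with F1c and B1c, the inner-primer segments that fold back onto their own strand and are probably more stable than a two-strand calculation suggests. Your sequences are loop primers. They must bind from solution, so the ordinary calculation and design rules apply.

Keep the validated core set and add each loop primer at your mix's recommended concentration. Compare replicate positives and blanks with and without them for 90 minutes, and adopt them if positives arrive sooner while blanks remain negative.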